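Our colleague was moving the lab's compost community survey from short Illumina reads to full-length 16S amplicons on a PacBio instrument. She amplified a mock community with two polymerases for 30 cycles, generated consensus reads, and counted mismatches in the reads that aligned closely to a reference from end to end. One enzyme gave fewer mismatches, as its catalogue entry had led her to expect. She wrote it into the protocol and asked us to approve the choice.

The comparison leaves out chimeras, which arise when incomplete products prime on related templates, whatever instrument reads them afterwards. An enzyme with fewer mismatches can make several times more of them. Denoising clears most base errors, but many chimeras escape detection software.

She should return to all the mock reads, including those that aligned poorly, and compare them with every possible two-parent chimera. Reads at least three bases closer to a chimera than to any reference count as chimeric. Their percentage, alongside denoised errors and yield, should determine her choice.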